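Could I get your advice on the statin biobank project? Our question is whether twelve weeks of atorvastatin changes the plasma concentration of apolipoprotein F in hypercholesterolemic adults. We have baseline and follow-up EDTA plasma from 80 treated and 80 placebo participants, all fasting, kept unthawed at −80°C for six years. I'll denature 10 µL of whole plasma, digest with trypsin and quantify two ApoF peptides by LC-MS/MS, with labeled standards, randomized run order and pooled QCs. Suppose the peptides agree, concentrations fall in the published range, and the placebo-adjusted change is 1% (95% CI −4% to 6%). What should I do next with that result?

What you do next depends on whether a real change could be hiding behind that 1%, and the most interesting candidate is where ApoF sits. It travels mainly on HDL, with a portion on LDL, so lowering LDL with atorvastatin could move it between particles. That would complicate a measurement on isolated lipoproteins or depleted plasma. You are denaturing and digesting whole plasma, however, so you count it whichever particle carried it, and total concentration is what you asked about.

The protein's processing also deserves a thought. ApoF is cleaved from a precursor and glycosylated, so an individual peptide could track a modification instead of abundance, and labeled peptide standards do not necessarily correct for incomplete digestion. But your two peptides agree and give plausible concentrations. A constant shortfall in recovery would cancel in the percentage change, and an artifact would have to offset a true drug effect almost exactly in both peptides.

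Six years of storage is similarly unpersuasive as an explanation. The samples stayed unthawed at −80°C, peptide measurement does not need a folded or active protein, and the two visits differ in age by only twelve weeks. The placebo samples share that history, while randomized run order and pooled QCs address instrument drift.

That leaves whether the study was precise enough to be informative, which your interval answers directly. It already reflects the analytical and biological scatter among these 160 participants, and it argues against an average fall of more than about 4% or a rise of more than about 6%. Smaller effects remain possible, but this is a well-bounded result.

I would write it up, with no further experiments. Report that twelve weeks of atorvastatin produced no detectable change in total fasting plasma ApoF in hypercholesterolemic adults, giving the placebo-adjusted estimate of 1% and its confidence interval of −4% to 6%. On the results you describe, I would be quite sure that you have answered your question.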